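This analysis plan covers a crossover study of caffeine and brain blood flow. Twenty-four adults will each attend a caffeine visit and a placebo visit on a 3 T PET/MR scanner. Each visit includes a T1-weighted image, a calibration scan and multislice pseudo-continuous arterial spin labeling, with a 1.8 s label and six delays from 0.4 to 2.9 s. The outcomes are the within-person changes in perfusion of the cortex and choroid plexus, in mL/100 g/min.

Partial volume correction will model cerebrospinal fluid (CSF) alongside gray matter (GM) and white matter (WM). Labeled water passes into CSF and decays slowly there. A conventional two-tissue fit places most of that signal in GM, overstating it by about a tenth in cortex and three tenths in the plexus.

1. We will transform all three tissue fractions into each visit's perfusion space and verify that the plexus is classified as GM.

2. We will fit each voxel with the Buxton model plus the arterial term 2·α·M0b·aBV·exp(−ATT/T1b), which applies from arrival time ATT until ATT plus the label duration. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are the equilibrium magnetization and T1 of blood. This term will then be subtracted.

3. At every delay, we will obtain the least-squares solution of ΔM_i = pGM_i·mGM + pWM_i·mWM + pCSF_i·mCSF across 5×5 in-plane kernels. ΔM_i is voxel i's difference signal, the p values are its fractions, and the m values are the pure compartment signals. Unstable mCSF values from kernels with little fluid will be disregarded.

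4. We will fit the kinetic model to mGM across delays, summarizing over cortex and over a region containing the plexus and neighboring CSF. Caffeine and placebo values will be compared within participants.

5. We will repeat the regression without CSF and plot the relative difference by delay and in 10% bins of GM fraction, excluding voxels above 30% WM. Including CSF should reduce values chiefly beside ventricles and sulci, with little change above 90% GM. This check matters because better accuracy is established only in simplified simulations, and the expected differences partly reflect arterial signal.

We will not report mCSF as blood–CSF exchange. Arteries contaminate it even after step 2, which shows as an early peak and fast decay. Measuring exchange would require echo times around 1.3–1.8 s.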